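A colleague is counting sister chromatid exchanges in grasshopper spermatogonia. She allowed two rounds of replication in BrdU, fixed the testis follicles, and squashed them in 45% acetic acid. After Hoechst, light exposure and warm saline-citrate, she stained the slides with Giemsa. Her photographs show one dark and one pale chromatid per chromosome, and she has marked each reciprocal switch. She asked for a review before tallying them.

Her preparation is appropriate, and she can start the tally. Squashing in 45% acid causes trouble when exchanges are read by strand-specific hybridization after exonuclease III digestion. Probes can then bind independently of BrdU, probably because of acid-induced breaks, so 13% acetic acid/4% formaldehyde is used instead. Her readout is Giemsa contrast, with no exonuclease or probe to generate that false signal. She should count reciprocal switches in well-spread metaphases, exclude places where the chromatids simply twist over each other, and report exchanges per cell as usual.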